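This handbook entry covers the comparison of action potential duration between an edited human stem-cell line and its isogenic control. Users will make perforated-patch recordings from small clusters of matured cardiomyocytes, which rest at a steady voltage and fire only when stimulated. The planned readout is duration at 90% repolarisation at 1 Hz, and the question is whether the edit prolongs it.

1. Use paced recordings. In some immature clusters that beat unaided, pacing can miss a duration difference seen spontaneously, but these cells are quiescent and have no spontaneous beats to analyse.
2. Apply 3 ms pulses at 1.2–1.3 times threshold, at 1 Hz, and wait for duration to settle so that the measurement reflects that rate.
3. Report the fraction captured per line, because losing slowly repolarising clusters would bias the sample.
4. Average at least ten consecutive beats to reduce noise, and compare the lines on paced duration as planned.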